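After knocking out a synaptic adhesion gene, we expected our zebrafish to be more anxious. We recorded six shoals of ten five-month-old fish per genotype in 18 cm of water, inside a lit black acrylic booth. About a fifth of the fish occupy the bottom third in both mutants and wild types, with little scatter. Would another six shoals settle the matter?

Depth scores arise from how each genotype responds to its surroundings. A mutant that overreacts to exposure may have nothing to react to in a booth, so even severe bottom-dwelling can vanish. Wild types may barely respond to the change, leaving no warning in your controls. More booth recordings would only sharpen the same limited answer.

Run the exposed condition next. Set the same tank, filled to 18 cm, uncovered on a table in the middle of the room, at similar brightness. Test both genotypes there and in the booth, using fresh shoals or counterbalanced order. Wait five minutes, then record ten from the side.

Score every third of the water column, as enclosure can bring out surface-dwelling that bottom counts miss. From shoal averages, calculate the mutant minus wild-type difference in each setting, then the difference between those differences. Accept a negative only if both settings' intervals exclude an effect that matters.

Masking is documented for few genes. For a quick check on yours, watch whether covering an exposed home tank changes the mutants' depth.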